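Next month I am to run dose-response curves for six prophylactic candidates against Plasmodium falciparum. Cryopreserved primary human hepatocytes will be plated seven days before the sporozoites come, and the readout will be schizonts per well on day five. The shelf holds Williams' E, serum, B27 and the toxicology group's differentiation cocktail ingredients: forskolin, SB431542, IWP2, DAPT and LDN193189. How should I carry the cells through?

Borrowing the full recipe would mean trusting a combination selected for someone else's purpose. Success at preserving a cell says little about what can develop within it, and separately favourable treatments can prove useless once combined.

Toxicology wants differentiated hepatocytes, whereas I want countable parasites. All five compounds together would give me no more schizonts than B27 alone, and probably fewer and smaller ones, for reasons still unclear. My curves would rest on thin counts.

So although three ingredients help on their own, I'll skip the cocktail and choose one by its effect on my readout. IWP2 chiefly improves size, which leaves 10 µM SB431542 or 5 µM DAPT for counts. I'll test each against serum-free Williams' E with B27, using one donor and sporozoite batch. Dosing will start the day after plating, repeat daily and resume after the three-hour inoculation. I'll consider a mixture only if it outcounts both the base and its best single additive.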